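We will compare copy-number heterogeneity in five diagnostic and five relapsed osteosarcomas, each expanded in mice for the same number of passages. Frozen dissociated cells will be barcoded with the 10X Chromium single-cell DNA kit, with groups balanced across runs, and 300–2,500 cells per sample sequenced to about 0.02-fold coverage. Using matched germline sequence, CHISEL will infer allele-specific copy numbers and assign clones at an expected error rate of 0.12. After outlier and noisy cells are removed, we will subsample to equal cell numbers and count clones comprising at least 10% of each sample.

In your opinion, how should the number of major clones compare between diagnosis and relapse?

CHISEL was developed on aneuploid breast tumours. It relies on germline heterozygous sites, large copy-number segments and groups of cells sharing a profile. Osteosarcoma supplies these, and your matched germline supports phasing despite extensive loss of heterozygosity. Its fine rearrangements will be blurred by megabase bins, and the 0.12 tolerance will merge close relatives, so you are counting broadly different karyotypes. Osteosarcoma's complexity need not imply many of those, because much of it can arise early and be inherited throughout the tumour.

The noise filter could discard rare, real variants. To change your count, though, it would have to remove much of a population near or above 10%, meaning at least 30 or so cells with a shared profile. Such cells should cluster, so that loss is unlikely.

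Growth in mice is the larger limitation, since engraftment can remove clones. Matching passages balances the exposure, but the conclusion still applies to the xenografts.

I expect similar, low counts at diagnosis and relapse, usually one or two major clones and occasionally three, with no consistent increase. Treatment may change which clone dominates without changing how many do. That result would leave open differences in rare clones or focal alterations.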